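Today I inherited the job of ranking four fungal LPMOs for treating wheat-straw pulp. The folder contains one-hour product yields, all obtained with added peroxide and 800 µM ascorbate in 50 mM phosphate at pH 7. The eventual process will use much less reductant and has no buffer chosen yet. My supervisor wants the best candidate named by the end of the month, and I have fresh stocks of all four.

I cannot simply sort that column, since I might be ranking phosphate tolerance. This buffer can accelerate inactivation during peroxide turnover and cut the copper reduction rate to about a tenth. With so little evidence across enzymes, I must check all four.

The generous ascorbate worries me too. A reduced enzyme makes around twenty cuts before needing another electron, so sluggish reduction can stay invisible until reductant or accessible substrate runs short. High ascorbate can also inflate yields, because copper escaping damaged enzyme generates extra peroxide.

I will run each candidate on pulp in MOPS, Bis-Tris and phosphate at the same pH and temperature, starting with 100 µM ascorbate and 75 µM H₂O₂. Rapidly quenched samples will give me the initial slope and final turnover. At any plateau I will check for remaining peroxide and see whether fresh enzyme consumes it, indicating inactivation.

Then I will span 25–800 µM ascorbate and separately thin the pulp. If phosphate falls further behind at the low ends, I will suspect re-reduction. My table needs separate columns for speed, lifetime and reductant demand in each buffer.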